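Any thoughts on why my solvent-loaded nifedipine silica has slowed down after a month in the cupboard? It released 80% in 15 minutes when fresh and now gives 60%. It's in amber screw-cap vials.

The likeliest cause is moisture letting some of the nifedipine crystallise. Screw caps often leak humidity, and water displaces drug from the silica surface, especially at high loading or with solvent left behind.

Run diffraction and DSC against your fresh results, plus TGA or Karl Fischer. Reflections or a melt near 173 °C point to external crystals, while crystals in the pores give a broader, lower melt. Trust diffraction more, since amorphous nifedipine can crystallise during the scan. If you find crystals, remake it with predried silica and about a quarter less drug, vacuum dry thoroughly, and store it with desiccant in sealed foil.

If it's still amorphous, try gently sieving it and repeating the release test in fresh medium, as damp powder clumps and disperses poorly. Follow the run for two hours. Eventual full release suggests clumping, whereas a low plateau suggests trapped or degraded drug.

Check assay and impurities by HPLC too. Nifedipine is very light sensitive, and amber vials don't protect it during weighing or dissolution, so work under yellow light with covered vessels and fresh standards.

Split the next batch between desiccated foil and your present vials, and test at two and four weeks. If even the dry sample slows, move to narrower pores or load some PVP with the drug.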